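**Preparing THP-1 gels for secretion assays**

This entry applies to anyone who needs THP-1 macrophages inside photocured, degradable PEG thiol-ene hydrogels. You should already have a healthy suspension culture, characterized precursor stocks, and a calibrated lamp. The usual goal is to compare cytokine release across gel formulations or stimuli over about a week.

1. **Keep the cells as untreated monocytes until they are encapsulated.** This is the critical step. Macrophages prepared on plastic may die after an otherwise gentle cure, however healthy they looked beforehand. Radical injury is suspected but unproven.
2. Cast 20–40 µL gels with 5 million cells/mL and 2 mM LAP, then illuminate at 365 nm and 10 mW/cm² for two minutes. Monocytes generally tolerate this exposure.
3. Culture each gel for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. Macrophages then develop after polymerization has ended. Reserve PMA-free gels as controls.
4. Wash at least twice and replace the medium, because leftover PMA can raise background secretion.
5. Assess viability on days 1, 3, and 7, and measure CD11b and CD68 in every formulation. Normalize cytokines to live cells. Differences in survival or maturation can otherwise mimic altered secretion.
6. Pilot any new setup, and compare both orders if you need pre-differentiated cells. Other groups have had mixed results, and this approach is not established for primary cells or stiffer gels.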